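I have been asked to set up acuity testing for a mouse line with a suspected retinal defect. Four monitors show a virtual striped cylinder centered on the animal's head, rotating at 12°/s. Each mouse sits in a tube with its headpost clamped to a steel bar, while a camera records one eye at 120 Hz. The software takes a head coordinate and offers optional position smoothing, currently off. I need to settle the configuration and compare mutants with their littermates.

Moving the center of a virtual cylinder enlarges the stripes on one side and compresses them on the other. That matters when the center chases a freely moving head. A fast shift can look like something approaching, the mouse flinches, and the flinch produces another shift. This is an informal observation, but on such a rig I would average position over roughly 0.7 seconds and lengthen the window until live animals stopped reacting.

Here the headpost is clamped. The head coordinate stays the same throughout a trial, so nothing the mouse does can move the cylinder. There is no loop to damp, and averaging a constant would return the same constant.

I will enter the measured head position once per mounting and leave smoothing off. Then I will calibrate the eye camera, present spatial frequencies in shuffled order in both directions, remove blinks and fast phases, and divide slow-phase eye velocity by stimulus velocity. I will fit the falling side of each animal's curve, take its half-maximum as acuity, and compare genotypes under identical settings.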